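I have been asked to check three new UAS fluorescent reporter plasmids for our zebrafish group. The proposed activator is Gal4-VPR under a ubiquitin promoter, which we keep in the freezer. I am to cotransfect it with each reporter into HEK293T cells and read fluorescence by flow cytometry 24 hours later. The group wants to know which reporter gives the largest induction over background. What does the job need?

Gal4-VPR with a ubiquitin promoter makes me pause. When it is expressed from the ubiquitin B promoter through Tol2 in zebrafish, just 15 pg of plasmid kills essentially every embryo within five days. If I were making fish with broad, lasting expression, I would build QF-VPR, which most embryos tolerate.

But my assay is one day in cultured cells. Nothing has to develop, reach day five or become a founder, and Gal4-VPR is an effective activator in a short HEK293T transfection. Changing to QF would also mean replacing UAS with QUAS, so I would no longer be testing the plasmids I was given. An ordinary reporter assay is what I need.

I will seed the cells the day before, aiming for about 70 percent confluence at transfection.

Each reporter gets triplicate wells with the driver and triplicate wells with empty vector in its place. The second set measures leak, without which I could mistake a bright but leaky reporter for a highly inducible one.

I will hold total DNA and the driver-to-reporter ratio constant, and add a constitutive marker in another color to identify transfected cells. Untransfected and single-color wells will set the gates and compensation.

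At 24 hours, I will gate on live, single, marker-positive cells and record median reporter fluorescence, using the same settings throughout and checking that the brightest samples stay on scale.

For each reporter, fold induction is the signal with driver divided by the signal with empty vector. I will give both signals beside the ratio, since a denominator near autofluorescence limits what the ratio means. Repeating the transfection on separate days will show whether the ranking holds.

I will use the Gal4-VPR from the freezer and set up the plate as proposed.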